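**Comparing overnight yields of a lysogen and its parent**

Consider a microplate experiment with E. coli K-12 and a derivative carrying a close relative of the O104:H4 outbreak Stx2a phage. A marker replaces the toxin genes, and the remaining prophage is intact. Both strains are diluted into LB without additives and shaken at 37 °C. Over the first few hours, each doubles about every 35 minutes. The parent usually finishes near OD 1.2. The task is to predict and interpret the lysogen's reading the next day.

Equal growth rates suggest equal yields, but that forecast can be severalfold too high. Lysogens of this phage group can peak as stationary phase begins and then decline to roughly 10-30% of the parent's final OD, here about 0.1 to 0.4. The likely cause is spontaneous prophage induction and lysis.

Record all 24 hours, and report doubling time, peak, endpoint and fractional loss (1 − final/peak). In each medium used, assay the exponential starter and final whole culture by qPCR. With ΔCt defined as Ct(phage) − Ct(chromosome), the copy increase is 2 raised to the power of ΔCt(starter) − ΔCt(final). A large increase accompanying an OD decline supports induction. Deficits in minimal media that do not follow copy increases point to a separate metabolic cost. Verify prophage retention in survivors by colony PCR.

This forecast rests on limited evidence and remains unconfirmed for toxin-deleted derivatives, so run a pilot curve with phage titers. Do not assume it for recA-deficient hosts, different aeration or other Stx2a phages. Uninduced 933W lysogens, for example, may release no detectable phage.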